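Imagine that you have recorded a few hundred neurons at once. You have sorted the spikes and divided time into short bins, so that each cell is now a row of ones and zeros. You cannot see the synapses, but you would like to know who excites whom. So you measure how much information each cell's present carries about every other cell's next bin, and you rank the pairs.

Now, what earns a high rank? "When I fire, you fire" does. But so does "when I fire, you stay quiet." Mutual information and transfer entropy reward both. Even in a purely excitatory population, the second kind can crowd the top, and most such pairs have no synapse.

So make a two-by-two table of source now against target next. Multiply the two agreeing counts, and subtract the product of the two disagreeing counts. See how many leaders come out negative, and keep only the positives. Where negatives abound, this can increase detections severalfold at fixed precision. Removing background coordination afterward helps too, though by a smaller factor.

Be careful about what a negative means. It doesn't prove inhibition, and a real excitatory connection can produce one if you look at the wrong moment. When timing is precise and delays differ, first sweep the lags at about one millisecond resolution, and take the sign where each pair's cross-correlation peaks. The filter rests on simulations, and pairing it with that sweep is untested, so check both on a model network resembling yours.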